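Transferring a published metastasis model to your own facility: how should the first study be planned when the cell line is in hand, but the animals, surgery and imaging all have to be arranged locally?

Make the first study a pilot of about ten untreated mice, to establish take rate, timing and variability locally. Match the published strain, sex, age, cell dose and site, and ask the authors for their working protocol. Even another nude strain may leave lung metastases just as common but too small to image. This doesn't hold everywhere, so check in your pilot.

Start ethical approval first, as it usually takes longest. Meanwhile, authenticate the cells, test for mycoplasma and rodent pathogens, check any reporter and bank early passages. Arrange surgical training and analgesia with your vet, and book imaging before ordering mice, allowing a week's acclimatisation.

Image on day zero to catch failed injections, then weekly. Necropsy three mice at the published endpoint and follow the rest within humane limits, since timing often shifts between facilities. Score metastases histologically, even in lungs with no signal, and size the main study from those results, making histology its endpoint if imaging misses them. If nobody local knows the surgery, visit the originating lab first.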